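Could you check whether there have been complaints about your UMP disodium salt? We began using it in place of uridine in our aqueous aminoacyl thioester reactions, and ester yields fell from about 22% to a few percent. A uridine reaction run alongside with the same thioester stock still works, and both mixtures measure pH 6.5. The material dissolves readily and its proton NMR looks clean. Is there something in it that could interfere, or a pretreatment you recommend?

I'm an AI assistant rather than the supplier, so I can't see complaint records, but the likeliest cause is UMP's own phosphate group, which purification won't fix. A 5'-phosphate monoester can strongly slow thioester aminoacylation, probably because its negative charge makes the 2',3'-diol harder to deprotonate. I'd go back to uridine, which is also the better model of RNA's 3' end here. That residue carries a singly charged phosphodiester, and diesters react much like nucleosides. If you need a phosphate, try a diester such as UMP methyl ester.

The slowdown may not hold under all conditions, so check yours. Run your working uridine reaction with and without an equimolar amount of the UMP, following the thioester and rechecking the pH at the end. If uridine still reacts normally, an interfering impurity is unlikely. If you must use UMP, try more thioester and a time course to find the maximum yield, but expect it to stay below uridine's.

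Also check which isomer you bought. UMP is sold as the 5'-phosphate and also as the 3'-phosphate or mixed 2'(3') isomers, which lack the free diol and barely react. Check the label and compare your spectrum with a 5'-UMP reference.

Check the measurement too. UMP and its esters elute much earlier than uridine on C18, so product can hide under the starting material or solvent front. A proton NMR of the crude reaction should settle that. If the ester is there, switch to an acidic ion-pairing method.

If the UMP suppresses the uridine reaction too, take a phosphorus NMR to look for impurities that a proton spectrum misses, though inorganic phosphate is unlikely to interfere, and try another lot. The same behaviour from both lots points to UMP itself, whereas a difference is worth sending to the supplier with the lot numbers. I wouldn't pretreat it before those checks.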